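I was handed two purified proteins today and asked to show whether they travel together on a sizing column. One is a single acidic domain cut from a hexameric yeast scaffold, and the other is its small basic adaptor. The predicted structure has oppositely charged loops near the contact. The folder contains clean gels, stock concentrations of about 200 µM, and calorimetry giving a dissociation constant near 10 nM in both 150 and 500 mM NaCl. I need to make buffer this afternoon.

Those loops make me pause. When attraction between charges holds a pair together, salt can break it up on the column, and I would start near 5 mM NaCl because even 50 mM may be too much. But this pair binds just as tightly at 500 mM as at 150 mM, so screening is no threat. Removing salt would only invite adsorption and nonspecific binding. I will use our ordinary HEPES buffer with 150 mM NaCl, run the mixture and each protein alone, and check for co-elution by SDS-PAGE.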